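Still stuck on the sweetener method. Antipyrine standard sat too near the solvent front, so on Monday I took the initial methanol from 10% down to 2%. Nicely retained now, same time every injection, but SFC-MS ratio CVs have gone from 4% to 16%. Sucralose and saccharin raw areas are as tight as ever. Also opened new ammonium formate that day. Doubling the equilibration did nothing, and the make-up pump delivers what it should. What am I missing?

The likeliest culprit is the 2% start. Antipyrine now elutes in mostly CO2, where the spray can pulse despite steady retention and correct make-up delivery. Its area scatter then enters every ratio, even with tight sweetener areas.

Check its raw area CV, then inject one vial six times each at 2% and 10%, keeping the new ammonium formate.

1. If only 2% is bad and the peak looks clean, suspect pulsing, especially if its UV area is steady. Go back to 10%, or a few points below the level your first sweetener needs. If you must start lower, test 5 to 6% with 0.1 to 0.2 mL/min more make-up, though pulsing may persist. Put 5 to 10 mM ammonium formate in it too, since any additive in your modifier also fell.

2. If the peak is split or broad at 2%, the injection solvent is probably too strong, making integration inconsistent. Halve the volume or use a more acetonitrile-rich diluent.

3. If both conditions are tight, antipyrine may have moved under something that suppresses it differently in each sample. Compare standards with extracts, and shift its retention.

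4. If both are bad, remake the solutions with the old formate or another lot.

If antipyrine is too near the front at 10%, change the standard rather than lowering the start. The lasting fix is sucralose-d6 and saccharin-d4, which elute and ionise with your analytes. Meanwhile, external calibration may rescue this week's runs if your matrix QCs pass.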